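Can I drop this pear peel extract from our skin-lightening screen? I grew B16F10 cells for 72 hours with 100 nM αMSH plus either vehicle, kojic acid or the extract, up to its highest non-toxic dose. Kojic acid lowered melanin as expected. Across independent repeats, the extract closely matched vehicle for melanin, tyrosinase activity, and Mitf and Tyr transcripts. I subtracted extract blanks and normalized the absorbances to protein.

The usual practice is to drop a flat extract when the control works, which can mislead if you are seeking stimulators in B16F10 cells alone. Without keratinocyte signals, a potentiator has nothing to amplify, so those negatives need retesting with an otherwise inactive αMSH dose, around 0.2 nM.

Your wells, however, already contained 100 nM αMSH, and you want inhibition. The pathway was running, and the extract had every opportunity to suppress it. Record no inhibition at the tested doses and drop it.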